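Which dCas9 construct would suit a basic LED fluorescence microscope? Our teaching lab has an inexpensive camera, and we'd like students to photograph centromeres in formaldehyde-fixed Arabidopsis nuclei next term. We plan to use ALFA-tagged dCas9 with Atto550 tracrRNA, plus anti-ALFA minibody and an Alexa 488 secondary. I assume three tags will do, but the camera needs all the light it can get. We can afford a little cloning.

**Best answer:** Go for twelve tags, six per terminus. Three are not measurably better than one, but from there to twelve, antibody signal relative to tracrRNA increases almost proportionally. That gain comes from the stained sample, so it applies to a simple microscope too.

Expect 6+6 to deliver about double what 3+3 does. Tag count matters far more than GGGGS linkers, which add nothing detectable to six N-terminal tags. Keep them in 6+6 anyway, since it isn't known to do as well without them. Resist 12+12, which looks poorer, albeit only by visual assessment and for no proven reason.

Before term, compare gel-checked 3+3 and 6+6 at matching molar doses, including a no-guide slide. Stain with minibody diluted 1:500 and then anti-rabbit Alexa 488 diluted 1:100, for an hour apiece at 37°C. Fix the camera's gain and exposure, and note green, red and background separately.

If the ratio climbs mainly because red sinks, re-purify or teach with 3+3. If green roughly doubles and the other two stay constant, give the class 6+6.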